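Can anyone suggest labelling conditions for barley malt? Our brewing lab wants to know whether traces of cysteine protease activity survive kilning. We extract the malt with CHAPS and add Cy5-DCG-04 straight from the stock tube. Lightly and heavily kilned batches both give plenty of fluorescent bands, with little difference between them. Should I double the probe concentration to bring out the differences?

Change the probe's chemical form before you touch its concentration. Your tube contains an ethyl ester, which can attach to many proteins besides active proteases. When only traces of enzyme remain, those proteins can dominate and make different malts look alike. Doubling the dose may just brighten them.

Convert it to the more selective free acid on the day. To 2 µl of 1 mM DMSO stock, add 16 µl water and 2 µl of 100 mM NaOH. Leave this in a drawer for one hour, without letting it run over. Then pipette 1 µl into 100 µl of extract in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. Label for another hour, heat in reducing sample buffer, and run your gel.

Give a second aliquot of each malt 10 µM E-64 for 30 minutes before the probe. Surviving activity is the signal that E-64 eliminates.

The chemistry should carry over to barley, but that is an expectation. Check by running untreated probe beside treated probe, with equal protein and the same controls.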